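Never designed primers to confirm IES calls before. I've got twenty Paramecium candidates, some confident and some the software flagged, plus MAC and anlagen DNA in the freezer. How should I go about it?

Design one primer pair per candidate in the MAC-destined sequence flanking the IES, and run it on both DNAs side by side. MAC DNA should give the short, excised product, while anlagen DNA should also give one longer by the IES length. Expect both bands from anlagen, since excision may be under way and old MAC fragments usually carry over.

Use Primer3, keeping primers at least 50 bases from the junction and aiming for a MAC product of 150 to 250 bp, so that even a 26 bp IES gives a visible shift. The AT-rich sequence often needs primers of 24 to 30 bases to reach matched melting temperatures of 58 to 60 °C. Avoid neighbouring IESs and check both primers against the genome, because paralogues are common.

Start with 1 to 5 ng of template, 30 to 35 cycles and annealing near 55 °C for Taq. If amplification is poor, lower extension to 62 to 65 °C and allow two minutes per kilobase. Resolve small products on 2.5 to 3% agarose. Include a water control and a known IES, which shows that your anlagen still contain unexcised DNA. Optimise on MAC DNA to spare the anlagen, then try a few confident candidates before the flagged ones.

A short band alone doesn't disprove a call, because the excised form can outcompete the longer one. For those cases, and IESs over about 500 bp, pair a flanking primer with one inside the IES. A faint positive from MAC DNA can reflect micronuclear contamination or low-level retention. Finally, Sanger sequence the long products from the flagged candidates and a few confident ones, checking that the insert is bounded by two TAs, with one remaining in the MAC sequence. An insert that fails this check may be two IESs separated by one or a few retained bases, which align as one insertion. Before rejecting it, see whether removing two TA-bounded pieces, each at least about 26 bp, gives the exact MAC sequence.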